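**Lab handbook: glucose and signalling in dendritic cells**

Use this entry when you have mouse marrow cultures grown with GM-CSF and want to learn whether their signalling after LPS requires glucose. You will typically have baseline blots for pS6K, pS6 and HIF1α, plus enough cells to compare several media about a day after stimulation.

The customary swap to galactose can miss mTORC1's response, because respiration compensates and AMPK stays off.

1. Activate normally for 8 hours, since early activation requires glycolysis.
2. Wash into 10 mM or 0–2 mM glucose **without substituting another sugar**, so that the shortage causes energy stress. Use dialysed serum to avoid adding glucose back.
3. After about 20 hours, confirm viability and blot. Rising pACC with falling pS6K indicates AMPK activation and mTORC1 inhibition.
4. Never judge by HIF1α alone, because it also vanishes in galactose while mTORC1 remains active.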